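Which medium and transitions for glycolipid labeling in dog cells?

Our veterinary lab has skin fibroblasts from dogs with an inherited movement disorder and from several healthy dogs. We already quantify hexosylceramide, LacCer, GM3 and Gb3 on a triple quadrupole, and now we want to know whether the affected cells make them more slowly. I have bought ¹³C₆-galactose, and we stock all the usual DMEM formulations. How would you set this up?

Best answer: Start with the 25 mM glucose DMEM. Most people reach for low-glucose or glucose-free medium so that the tracer has less competition, but in human fibroblasts both reportedly give far poorer labeling. The probable reason, still untested, is that galactose has its own route to UDP-galactose, while the cells need glucose for energy, ceramide and sialic acid. You can lose more synthesis than you gain enrichment.

That evidence is thin and comes from human cells, so check yours first. Label for 24 hours at 0, 5 and 25 mM glucose with the same tracer concentration. Look at both labeled fraction and labeled amount per milligram of protein, because they can disagree. Don't pre-dilute the low-glucose extracts, which may well be your weakest.

Unless that pilot points elsewhere, do this:

1. Seed roughly 100,000 cells per well in 12-well plates.
2. A day later, feed fresh growth medium with 25 mM glucose and 2.5 mM ¹³C₆-galactose. Skip any starvation step.
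3. Collect at several times from 7 to 38 hours, keeping all dogs on one schedule.
4. Extract lysate equivalent to 30–50 µg of protein with internal standards.
5. Add 6.02 per labeled hexose to each singly charged precursor. You need M+6 for hexosylceramide, M+6 and M+12 for LacCer and GM3, and M+6, M+12 and M+18 for Gb3. Labeled amino sugars can wait.
6. Add up labeled LacCer, GM3 and Gb3 to judge flow through LacCer synthase, since LacCer feeds the other two.

Don't omit M+12. Cells epimerize labeled UDP-galactose to UDP-glucose, so the lipid's glucose gets labeled too. In human fibroblasts, expect M+6 alone to catch under a third of labeled LacCer and GM3.

Confirm that labeling climbs with time and that M+12 dominates, then compare against all your healthy lines, because normal rates vary. Call the result relative incorporation unless you also measure precursor enrichment.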